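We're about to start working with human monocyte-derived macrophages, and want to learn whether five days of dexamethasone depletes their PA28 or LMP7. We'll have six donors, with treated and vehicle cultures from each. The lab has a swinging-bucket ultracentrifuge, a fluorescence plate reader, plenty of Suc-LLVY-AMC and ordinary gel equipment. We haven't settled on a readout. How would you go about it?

The choice turns on the fact that both targets are optional parts of a machine that comes in several working versions. When one version disappears, others may keep the reaction running, so measuring the reaction can say little about which are present.

Proteasomes can use β5 in place of LMP7, and can be activated by 19S caps as well as PA28. In mouse macrophages, removing PA28 can leave gradient cleavage nearly unchanged, although the role of 19S in that result is unproven. Removing LMP7 has been reported to decrease, preserve or increase cleavage, and the conflict remains unexplained. With results so mixed between labs, I can only suspect the same trouble in your human cells. The risk is that a steady signal would persuade you that the drug spares both proteins.

I would blot every donor's treated and vehicle lysates for both PA28 and LMP7, as the peptide assay can't be relied on to detect loss of either. PA28β in unfractionated lysate is a reasonable marker, though it may miss selective loss of PA28α.

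To check what activity adds, first compare unedited, PA28-knockout and LMP7-knockout human macrophages in your own preparation. Spin equal protein amounts through 20–40% glycerol with ATP and magnesium at 280,000 g for 20 hours. Assay fractions with 100 μM substrate for 30 minutes at 37°C, and adopt an activity threshold only if the knockouts separate from controls by more than the replicates vary.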